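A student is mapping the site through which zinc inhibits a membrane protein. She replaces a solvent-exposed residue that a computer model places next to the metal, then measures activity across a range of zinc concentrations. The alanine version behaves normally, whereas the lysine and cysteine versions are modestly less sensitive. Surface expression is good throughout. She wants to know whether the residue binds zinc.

1. Which result deserves most weight?

The alanine result does. It shows that inhibition works without the side chain, which puts the contact in doubt, although some sites tolerate a missing ligand.

2. Don't the other two mutants confirm the prediction?

No. Both can alter inhibition from a noncoordinating position, lysine through its charge and cysteine by forming a new contact.

3. What should she do next?

She should reconsider the model, mutate rival candidates and seek a zinc-bound structure. Evidence across labs is mixed, so her protein needs these direct checks.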